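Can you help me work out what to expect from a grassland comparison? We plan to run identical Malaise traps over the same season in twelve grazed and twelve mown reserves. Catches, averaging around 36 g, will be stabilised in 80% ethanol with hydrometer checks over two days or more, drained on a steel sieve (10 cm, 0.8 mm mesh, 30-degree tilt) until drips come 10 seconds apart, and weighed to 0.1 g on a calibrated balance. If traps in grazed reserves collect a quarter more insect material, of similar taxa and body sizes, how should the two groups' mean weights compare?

Let's write each weight as the insect material collected, multiplied by a factor for preservation and retained liquid. The ratio between groups survives if that factor is the same on both sides, so we need to ask what could make it differ.

Clinging ethanol is the obvious candidate. It depends on surface area, hairiness, packing and drainage. We have similar taxa and body sizes, the same sieve and tilt, and an endpoint set by drip rate, which gives larger catches the extra time they need. Around a 36 g average, our expected gap is about 8 g. A drop weighs roughly 0.02 to 0.05 g, so even stopping a full minute late costs only a few tenths of a gram. Erasing the gap would take several grams of error consistently favouring the mown catches. Liquid held by the mesh wouldn't cancel exactly, but even a fixed extra gram would only move the ratio from 1.25 to about 1.24.

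We might also wonder whether larger catches dilute their ethanol with more body water, changing tissue dehydration and liquid density. That would track catch size, but two days or more of stabilisation with hydrometer checks brings both groups to the same strength, leaving little difference.

We should therefore expect the grazed mean to be about 25% higher, roughly 40 g against 32 g if 36 g is the overall average. The weighing method will preserve that difference as standardised wet biomass.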